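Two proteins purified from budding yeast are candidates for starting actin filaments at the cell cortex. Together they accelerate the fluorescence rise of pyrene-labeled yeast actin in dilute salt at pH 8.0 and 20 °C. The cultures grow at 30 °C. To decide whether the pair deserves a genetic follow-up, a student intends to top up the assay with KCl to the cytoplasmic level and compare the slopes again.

A quick negative would blame the proteins for what could be an effect of the buffer. To see why, start with the signal. Its slope is proportional to N(k₊c − k₋), where N is the concentration of growing ends, c is free monomer, and k₊ and k₋ are the addition and loss constants.

A complex that stabilizes nuclei raises N according to how many form and how well it binds them. Salt can weaken that binding, while warmth and lower pH plausibly increase the supply. Changing salt alone therefore applies the penalty without the possible compensation.

It follows that all three must match yeast together. Use 30 °C, cytoplasmic salt and near-neutral pH adjusted at 30 °C. Choose an actin concentration with a measurable lag, then calculate R = maximum slope with protein ÷ maximum slope of actin alone, for each protein and the pair. Repeat in dilute salt to verify the preparation.

Such recovery is known for activated talin and vinculin but may not extend to these proteins. Comparing R across the two conditions will tell.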